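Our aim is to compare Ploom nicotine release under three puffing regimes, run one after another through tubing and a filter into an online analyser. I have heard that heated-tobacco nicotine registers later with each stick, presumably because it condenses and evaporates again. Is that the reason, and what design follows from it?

Observed arrival equals release time plus transport time. Subtracting a volatile gas's arrival gives:

lag = release difference + extra nicotine transport time.

For IQOS on FTIR, lag begins near zero and grows across identical sticks. Temporary deposition would plausibly enlarge the second term, though timing alone cannot identify the mechanism. Any such growth with Ploom would masquerade as a regime effect.

Therefore track lag and tail-inclusive yield over ten sticks under one regime, starting clean and discarding none. If either drifts, try three-stick runs per regime, each with a clean path and new filter, and verify yields against pads.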